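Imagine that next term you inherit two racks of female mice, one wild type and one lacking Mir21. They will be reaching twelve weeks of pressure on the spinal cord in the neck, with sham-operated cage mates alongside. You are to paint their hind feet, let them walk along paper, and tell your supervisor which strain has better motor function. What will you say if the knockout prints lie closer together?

Those prints come from a mouse walking as it pleases, which need not show what it can do. After twelve weeks of neck compression, female Mir21 knockouts step shorter than wild types, yet they swim faster and outlast them on a rotating rod. Perhaps they are guarding against pain, but that remains a hypothesis.

So time continuous swims, away from the walls, at 25–30°C. Count paw withdrawals to a fine filament. Test both sets of shams, and time the walks so you can compare strides at equal speed. When paper and pool disagree, give your supervisor both answers.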